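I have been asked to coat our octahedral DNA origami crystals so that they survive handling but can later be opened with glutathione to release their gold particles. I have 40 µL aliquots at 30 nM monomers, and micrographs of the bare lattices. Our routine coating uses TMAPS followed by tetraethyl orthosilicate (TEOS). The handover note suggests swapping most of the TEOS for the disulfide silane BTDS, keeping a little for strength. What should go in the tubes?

A coating's behavior need not follow its feed ratio, because the minor silane can control it. Even with five BTDS per TEOS, I should expect crystals that glutathione cannot dissolve. TEOS probably lays down a permanent framework while bulky BTDS is still getting started. The portion kept for strength could therefore lock the gold in.

I will leave it out and make up for the slower growth with plenty of BTDS. Each aliquot gets 0.75 µL of TMAPS diluted 1:9 in methanol, with 30 minutes of shaking at 4°C. Then I will add about 1.9 µL of undiluted BTDS, warm stepwise to room temperature over roughly eight hours, and shake overnight.

Evidence on blends is narrow and other groups' results are mixed, so I need my own check. I will incubate portions with and without fresh 10 mM glutathione for three hours, wash, and give both at least three hours in magnesium-free Tris-acetate-EDTA beside bare and TEOS-coated controls. By electron microscopy, only bare and reduced BTDS crystals should collapse. If unreduced ones do too, I will increase dose and time.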